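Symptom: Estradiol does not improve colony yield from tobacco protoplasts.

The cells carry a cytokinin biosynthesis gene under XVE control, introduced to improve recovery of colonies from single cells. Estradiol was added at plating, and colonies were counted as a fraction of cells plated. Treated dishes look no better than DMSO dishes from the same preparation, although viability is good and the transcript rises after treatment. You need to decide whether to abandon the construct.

Possible cause: Uninduced expression may already supply enough cytokinin to help. Your DMSO dishes would then contain the very benefit you are looking for.

Remedy: Culture nontransgenic tobacco in parallel, and compare it with the line under each matching condition: no addition, DMSO, and low through high estradiol. An advantage without inducer suggests leakage, which you should check by RT-qPCR and in a second line. Also find when division starts and dose another set of dishes shortly beforehand, as plating may be too early. The best timing for tobacco needs testing.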